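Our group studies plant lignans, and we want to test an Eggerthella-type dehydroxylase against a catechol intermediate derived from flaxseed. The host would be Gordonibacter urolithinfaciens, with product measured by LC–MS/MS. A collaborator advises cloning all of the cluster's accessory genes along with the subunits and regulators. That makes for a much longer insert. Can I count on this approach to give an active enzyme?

It is not guaranteed for your enzyme, but it is the right first construct. In this host, the Eggerthella lenta dopamine and catechin dehydroxylases are inactive without their own accessory sets and active with them. Several relatives also work when transferred that way, although their need for the extra genes is unproven.

Search the whole locus, out to the ends of any tandem array, and keep even the uninduced or seemingly unrelated accessory genes. Build the long insert, and measure product alongside donor and empty-vector cultures.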